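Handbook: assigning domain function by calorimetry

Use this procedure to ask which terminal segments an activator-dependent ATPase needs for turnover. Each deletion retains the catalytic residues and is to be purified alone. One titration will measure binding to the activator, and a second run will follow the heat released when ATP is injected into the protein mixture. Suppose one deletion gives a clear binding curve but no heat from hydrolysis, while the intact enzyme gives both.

Such traces can arise because catalysis needs the segment, or because the preparation leaves the enzyme unable to work. The latter is known for one truncation: the tailless ExoS catalytic domain, produced in E. coli, binds 14-3-3β and is inactive on mixing, but is active when the two are co-expressed. Its frequency in other enzymes isn't established, so test the ATPase directly.

1. Express the deletion and activator in the same cells and purify them together. Do so however good the binding curve is, since it reports only association.
2. Make the deletion alone again and add activator. The intact enzyme cannot stand in for this sample, because a deletion can alter folding or survival.
3. Keep strain, induction, enzyme concentration and activator excess the same, so that the routes can be compared fairly.
4. Co-express a catalytically dead mutant too, because contaminating ATPases also release heat.
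5. Inject ATP into all three. If only the co-expressed deletion hydrolyses it, log the original run as a false negative and take the segment off the required list.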